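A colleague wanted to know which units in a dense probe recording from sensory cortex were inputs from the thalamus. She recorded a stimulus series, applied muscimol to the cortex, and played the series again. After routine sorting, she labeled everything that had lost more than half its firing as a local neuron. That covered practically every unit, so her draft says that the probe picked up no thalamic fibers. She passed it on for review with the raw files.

The conclusion does not follow, because thalamic axons can themselves lose about 80% of their firing under cortical muscimol. Her cutoff would call them local. The useful sign is that they keep firing while surrounding neurons are almost silent.

She should first restore clusters discarded only for being small, multipeaked, widespread or tagged as multiunit. Next, she should average up to 50,000 raw spikes per unit on all channels, correct sampling offsets, and clip the display near 5 µV. An axon candidate shows a brief spike and then a second peak lasting over 1 ms across more than 10 Neuropixels 1.0 channels.

For stable units in well-silenced tissue, she should divide the postdrug rate by the predrug rate. Candidates retaining around a fifth, beside neighbors retaining a few percent, are putative axons. Conflicting cases stay unlabeled. Her next experiment should end with thalamic silencing, which should abolish the remainder.

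Findings vary between laboratories and no cutoff is validated, so she should check this separation in her own sessions.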